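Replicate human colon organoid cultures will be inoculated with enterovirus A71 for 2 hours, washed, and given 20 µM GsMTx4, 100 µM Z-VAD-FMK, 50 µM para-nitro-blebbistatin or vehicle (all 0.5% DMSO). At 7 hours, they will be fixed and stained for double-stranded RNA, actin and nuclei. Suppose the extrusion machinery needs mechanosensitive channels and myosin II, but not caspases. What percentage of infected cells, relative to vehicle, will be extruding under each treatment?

The predicted effects follow from the drug targets. GsMTx4 inhibits mechanosensitive cation channels such as Piezo1, para-nitro-blebbistatin inhibits myosin II, and Z-VAD-FMK inhibits caspases. The concentrations are in the usual working ranges, and the solvent is matched.

One concern is that a drug could suppress infection and so reduce extrusion indirectly. Z-VAD-FMK, for example, can inhibit other cysteine proteases, potentially including viral ones. However, the drugs are added after inoculation, and scoring only cells positive for double-stranded RNA largely corrects for changes in their number. Replication would have to be substantially delayed within those positive cells to mimic an extrusion block, which is unlikely and would probably show as weaker staining.

Another concern is that fully detached cells escape the count, understating extrusion in vehicle. Seven hours is roughly one replication cycle, so many extruding cells should still be attached, and modest losses would narrow the contrast without reversing it.

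The percentage of infected cells extruding should therefore fall markedly with GsMTx4 and with para-nitro-blebbistatin, and stay near 100% of the vehicle value with Z-VAD-FMK. A rough expectation for the two effective inhibitors is 10 to 40% of vehicle, although the exact residual depends on how complete the inhibition is.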